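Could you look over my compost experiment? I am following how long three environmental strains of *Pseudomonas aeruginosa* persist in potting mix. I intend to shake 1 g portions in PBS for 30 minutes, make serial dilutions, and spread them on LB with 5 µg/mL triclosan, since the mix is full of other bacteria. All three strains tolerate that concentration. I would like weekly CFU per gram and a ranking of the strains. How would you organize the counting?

Extracting in PBS and selecting on LB-triclosan is customary, but that sequence can hide viable *P. aeruginosa*, despite its resistance. The shortfall differs among strains and seemingly with crowding on the plate, so your ranking could be wrong and no single multiplier would fix it.

Keep your extraction and switch to Vogel–Bonner minimal agar with no triclosan. Otherwise, use LB for every extraction and dilution step, keeping things quick and cool. Neither option is established for compost, so plate uninoculated mix to check background, and confirm that each strain, handled identically in pure culture, matches its plain LB count.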